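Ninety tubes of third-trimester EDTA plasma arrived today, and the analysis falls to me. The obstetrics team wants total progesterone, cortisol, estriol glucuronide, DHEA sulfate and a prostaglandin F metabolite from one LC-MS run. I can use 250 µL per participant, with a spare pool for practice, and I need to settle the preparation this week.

Digesting before I precipitate matters most, since the pellet can take bound hormones with it. Each aliquot, with standards added, gets 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M CaCl2, then 15 minutes of shaking at 37 °C. I will skip phosphoric acid, which can cost recovery. Then I add 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol, centrifuge, and dilute the supernatant to 25% methanol for HLB. Evidence is sparse, so I will first compare my pool's endogenous yields with and without digestion.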